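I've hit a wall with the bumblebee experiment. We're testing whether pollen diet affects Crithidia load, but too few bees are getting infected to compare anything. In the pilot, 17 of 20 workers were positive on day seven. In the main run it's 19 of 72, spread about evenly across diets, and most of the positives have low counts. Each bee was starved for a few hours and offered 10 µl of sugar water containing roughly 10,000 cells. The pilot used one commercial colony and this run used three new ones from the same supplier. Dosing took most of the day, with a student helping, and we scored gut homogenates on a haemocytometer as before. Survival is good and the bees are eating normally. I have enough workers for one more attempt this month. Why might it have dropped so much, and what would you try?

My best bet is that the inoculum lost infectivity during the long dosing day, or the cells settled. Next come unfinished droplets, then more resistant colonies, since susceptibility to Crithidia varies greatly between them.

First, split your results by dosing order, person and colony. A decline through the day implicates the inoculum, a difference between people suggests technique, and a colony pattern suggests resistance.

Next time, prepare fresh inoculum from heavily infected donors for each hour of dosing. Keep it cool, add sugar just before use, check motility and mix before every few bees. Give 15,000 to 20,000 cells, include only bees seen finishing the drop, and balance diets across colonies and batches.

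If possible, test ten workers per colony first. Should infection remain low, use the most susceptible colonies.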